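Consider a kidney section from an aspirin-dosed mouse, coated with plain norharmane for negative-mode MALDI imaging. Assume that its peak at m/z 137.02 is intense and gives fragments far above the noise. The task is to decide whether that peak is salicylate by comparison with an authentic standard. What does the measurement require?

Each fragment's intensity is approximately the precursor abundance multiplied by the fraction forming that fragment. Dividing one fragment's intensity by another's cancels the abundance, so the identifying pattern is independent of signal strength once noise is negligible.

When kidney salicylate is faint, 5 mM peracetic acid in norharmane helps, within a dose window that broad screens can miss. This peak is already intense, and tripling it would leave the same fragment masses and ratios. Keep the plain matrix, fragment tissue and standard at identical settings, and compare their spectra.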